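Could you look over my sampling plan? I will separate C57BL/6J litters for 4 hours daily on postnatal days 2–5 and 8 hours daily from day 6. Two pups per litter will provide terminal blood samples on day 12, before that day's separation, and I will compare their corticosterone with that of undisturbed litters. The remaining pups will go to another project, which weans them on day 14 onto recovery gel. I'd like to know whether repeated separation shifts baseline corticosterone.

Your design answers that question as it stands. The one feature that might catch a reviewer's eye is the gel. When separated pups of this strain live on recovery gel alone from day 14, they have lower weight and higher corticosterone at day 21, while moistened chow leaves them near control values. Your blood will be in the freezer two days before any pup is weaned, so that food cannot affect your measurements, and you need no extra diet groups.

I would proceed as follows.

1. Allocate whole litters at random to separation or undisturbed rearing.
2. Choose the two pups by a fixed rule, such as one of each sex picked at random.
3. Sample both groups at the same hour on day 12, working quickly so that handling does not raise the hormone.
4. Distribute both groups across the assay plates, and average the two values from each litter.
5. Compare the litter means, and report the difference with its confidence interval as the effect of separation on day 12 baseline corticosterone.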